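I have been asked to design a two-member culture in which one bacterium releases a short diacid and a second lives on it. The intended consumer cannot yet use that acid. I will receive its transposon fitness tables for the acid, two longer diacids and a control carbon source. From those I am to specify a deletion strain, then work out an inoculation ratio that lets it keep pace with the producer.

These scores measure enrichment relative to the pool, and most of this pool won't be growing. Even a sluggish mutant could score enormously, so I can't derive an inoculation ratio from them.

I'll first grow the winner's in-frame deletion beside the wild type, in replicate, with the acid as sole carbon source. If it's fast enough, I have my consumer.

If not, I need a partner, and single insertions won't have tested any pairs. I'll keep regulators with even small positive target scores, using fitness above 1 and a t-score above 4 on at least one test substrate. Strong enrichment on a longer diacid but not the control, plus catabolic neighbors, would be a reasonable basis for choosing.

I mustn't drop that partner because it fails alone. In a Ralstonia strain, such a deletion combined with the winner's gives robust glutarate growth. I can't assume ours will follow, so I'll compare the double, both singles and wild type for lag, rate and final density, including on the longer diacids. If the double fails, I'll retest enriched clones. I'll set the ratio only from the chosen strain's measured growth.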